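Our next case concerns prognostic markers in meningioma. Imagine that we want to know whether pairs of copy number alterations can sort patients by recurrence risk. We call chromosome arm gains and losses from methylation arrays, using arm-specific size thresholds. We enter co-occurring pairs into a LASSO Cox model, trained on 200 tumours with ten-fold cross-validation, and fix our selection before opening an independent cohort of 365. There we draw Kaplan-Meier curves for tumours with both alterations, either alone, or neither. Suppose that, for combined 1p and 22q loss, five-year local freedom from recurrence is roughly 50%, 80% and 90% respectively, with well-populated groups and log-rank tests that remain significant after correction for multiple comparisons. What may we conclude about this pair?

My first question is whether the separation could be a product of searching through many pairs. Selection was fixed before the 365 tumours were opened, the groups are well populated, and significance survives correction. Provided that the size thresholds were fixed too, overfitting is a poor explanation for a gap of 40 percentage points.

Next I wonder whether two losses simply identify tumours with many alterations. That is plausible, since aggressive meningiomas with 1p and 22q loss often lose other arms as well, and total burden could account for a substantial part of the difference. But the question is whether the pair sorts patients by risk. Even if burden explained the whole gradient, the pair would still do that, as a convenient marker of it. Burden matters only if I claim that these arms carry unique information or cause recurrence.

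I am also tempted to see synergy. The rough cumulative hazards are 0.11, 0.22 and 0.69, so one loss doubles the hazard and both raise it six- to sevenfold. Multiplying two doublings gives about four to five, which is not far off, and the pooled middle group may hide unequal effects of the two arms. These curves cannot establish an interaction.

I conclude that combined 1p and 22q loss is an independently validated prognostic marker, identifying patients with about 50% five-year local recurrence, against 20% with either loss alone and 10% with neither. Whether it adds information beyond total burden, grade and extent of resection is a separate question for an adjusted model.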